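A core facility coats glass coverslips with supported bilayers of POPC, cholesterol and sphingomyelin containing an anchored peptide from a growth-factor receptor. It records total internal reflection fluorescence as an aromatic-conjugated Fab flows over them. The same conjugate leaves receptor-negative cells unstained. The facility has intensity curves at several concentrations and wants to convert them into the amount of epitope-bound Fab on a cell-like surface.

Fluorescence sums background, epitope binding and lipid binding: F = B + E + L. Thus F − B measures E only when L vanishes. Unstained cells cannot establish this, because their glycocalyx probably shields hydrophobic sites that bare, cholesterol-rich bilayers expose to aromatic groups. Without peptide, E = 0, which isolates L. Therefore, titrate 0–5 mol% DSPE-PEG2000 into peptide-free bilayers until the highest conjugate concentration reads like equally labelled unmodified Fab. Repeat the curves with peptide at that coating level. About 3 mol% is plausible, but comes from one Fab on vesicles, so let the titration decide.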